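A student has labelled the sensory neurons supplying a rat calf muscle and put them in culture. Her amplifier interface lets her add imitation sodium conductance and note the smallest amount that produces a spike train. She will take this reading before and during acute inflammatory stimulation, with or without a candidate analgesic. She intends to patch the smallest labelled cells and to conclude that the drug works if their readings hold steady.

She could credit the drug for stability that vehicle would also show.

**Why would the readings hold steady anyway?** Small neurons start near their tipping point and have little room to fall.

**Which cells should she use?** She should choose convertible, transiently spiking neurons above 30 µm, whose threshold may roughly halve. Evidence is sparse, so a vehicle pilot should confirm this.

**What should she compare?** She should measure threshold conductance per capacitance at each condition's own rheobase, then compare baseline-adjusted absolute drops between drug and vehicle. Zeros stay in, which rules out log ratios.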